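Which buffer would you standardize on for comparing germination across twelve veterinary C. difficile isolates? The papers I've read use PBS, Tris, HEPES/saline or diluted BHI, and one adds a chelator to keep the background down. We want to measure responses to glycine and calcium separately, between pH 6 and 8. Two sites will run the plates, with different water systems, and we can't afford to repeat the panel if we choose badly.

I'd use 50 mM HEPES plus 50 mM MES with 100 mM NaCl, and no chelator. That covers pH 6 to 8 with one recipe, and neither buffer binds calcium appreciably. Adjust with NaOH at 37 °C and top up NaCl to match sodium across pH values.

HEPES/saline alone is fine if you drop the points below pH 6.8. PBS precipitates calcium, Tris buffers poorly below 7, and BHI contains both co-germinants, so keep it as a positive control with taurocholate. Germination seems to need trace calcium, far below co-germinant levels, so even a few micromolar chelator can suppress the glycine response. Skip Chelex too, which might do the same, and label the glycine wells "no added calcium," since the spores also release their own. To test calcium dependence, titrate EGTA from 0 to 50 µM in separate wells, with equimolar CaCl2 add-back and calcium-only controls. The inhibitory dose may vary with isolate and pH.

Start with spores at OD600 0.5 and 10 mM high-purity taurocholate, titrating glycine and CaCl2 separately from about 0.1 to 50 mM. Include buffer-only and taurocholate-only wells for every isolate and pH, and read for two hours at 37 °C. If background is high, wash the spores more and try another taurocholate lot.

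Make all solutions at one site in ultrapure water, including the water for final spore washes, so both sites share the same trace calcium, and ship aliquots with split spore preps. Run every isolate at both sites, with a reference strain on each plate. Before committing, pilot two isolates at pH 6, 7 and 8 at both sites, including spore-free wells at the highest calcium to catch precipitation.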